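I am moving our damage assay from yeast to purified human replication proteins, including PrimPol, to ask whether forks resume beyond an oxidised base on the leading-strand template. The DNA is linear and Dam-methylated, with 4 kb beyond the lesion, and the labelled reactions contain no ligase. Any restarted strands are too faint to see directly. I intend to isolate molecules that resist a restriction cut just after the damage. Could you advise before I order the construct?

Order three different sites, spaced about 20, 50 and 85 nucleotides downstream. With yeast proteins, lagging-strand daughters can withstand the nearest cut, whereas restart gaps can span all three. Treat full-length products with DpnI and progressively more enzymes, working outward. Examine survivors in a denaturing second dimension, since a downstream duplex test accepts either daughter. Use the narrowest window giving stalled and restart strands without Okazaki fragments. These distances are untested for your proteins, and PrimPol may restart closer, so recalibrate them. An empty lane cannot exclude short gaps.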